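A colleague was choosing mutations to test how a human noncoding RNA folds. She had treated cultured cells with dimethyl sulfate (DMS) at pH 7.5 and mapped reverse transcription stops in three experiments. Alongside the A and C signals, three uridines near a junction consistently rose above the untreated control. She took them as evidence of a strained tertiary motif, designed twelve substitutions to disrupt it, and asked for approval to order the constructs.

The order should wait, because the motif rests on three bases whose identity has not been checked. Cells convert some uridines to pseudouridine, which still reads as U in sequencing and may give stronger DMS stops. If that happened here, a substitution would also remove a modification, and any resulting defect could be wrongly credited to a tertiary fold.

She should first map pseudouridines in RNA from cells given no DMS. The carbodiimide CMCT labels G, U and pseudouridine, and a subsequent alkaline incubation clears the label from the first two. Surviving stops that are absent without CMCT identify the modified sites. This direct test matters because the association with DMS reactivity has little evidence behind it, and laboratories disagree.

Meanwhile, the three signals belong in her reported profile, marked separately, with the model restrained by A and C alone. Sites that test positive are probably accessible pseudouridines and no longer argue for a strained motif. Clearly negative sites may be ordinary uridines in unusual surroundings, making them better grounds for structural mutants.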